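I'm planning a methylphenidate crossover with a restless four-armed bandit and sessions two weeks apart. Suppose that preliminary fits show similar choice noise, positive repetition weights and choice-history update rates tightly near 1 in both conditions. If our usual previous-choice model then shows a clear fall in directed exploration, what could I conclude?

Drug carryover is the familiar objection, but two weeks is ample for clearance. The modelling issue is that you fix the reach of repetition, and a mistaken constraint displaces the estimates around it. Memory researchers meet this when they preset too few attracting points for recalled dot positions and consequently mislocate them.

In bandits, the trouble requires habits that outlast one trial. These mimic avoidance of uncertain arms, so a drug that changes their strength or duration can disguise its effect on exploration. An update rate of 1, though, means that each choice overwrites the entire history. With rates near 1 in both conditions, a decaying trace reduces to the model you already use.

Go ahead with the previous-choice model, and report the shift and its interval as evidence that methylphenidate reduces directed exploration in this task.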